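Crystal soaking is meant to put an inhibitor into an enzyme's active site. Yet a pH at which the natural substrate binds can leave a highly charged mimic unbound, possibly because the mimic needs nearby acidic groups protonated.

Simulators meet something similar when they scale down all charges by one customary factor. Magnesium binds carboxylates realistically but calcium too weakly, probably because it really retains more charge. In both cases, a common setting handicaps one contender.

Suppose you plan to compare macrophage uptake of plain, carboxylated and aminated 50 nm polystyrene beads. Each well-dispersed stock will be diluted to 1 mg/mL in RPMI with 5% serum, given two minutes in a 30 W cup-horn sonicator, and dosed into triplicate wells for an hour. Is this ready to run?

Here too, unlike candidates get one treatment, which may suit only some. The surfaces are the contenders, and sonication replaces the pH or scaling factor. For unknown reasons, it clumps aminated beads in this medium while leaving the others dispersed. A change in delivered dose could then pass for an effect of surface chemistry.

Vortexed aminated beads initially stay mostly single, although their zeta potential, a gauge of surface charge, is nearly zero. So before dosing, or blaming serum, split each dilution. Vortex half, sonicate half, and measure both immediately by light scattering beside a medium blank. Use the gentlest treatment giving one main peak near bead size and a polydispersity index around 0.2 or lower.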